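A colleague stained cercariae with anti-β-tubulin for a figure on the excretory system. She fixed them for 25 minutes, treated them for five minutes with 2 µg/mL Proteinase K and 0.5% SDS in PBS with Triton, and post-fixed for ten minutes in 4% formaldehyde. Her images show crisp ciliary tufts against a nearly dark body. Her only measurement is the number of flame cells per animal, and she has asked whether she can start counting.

Her preparation is appropriate. Proteinase K becomes a problem when the question concerns nerves, because it impairs synapsin staining and often removes neural tubulin labeling even while cilia remain bright. A synapsin experiment would call for a 2-hour fixation and SDS without enzyme. She is counting only flame cells, however, and their labeling survives this digest. With little neural signal around them, the tufts are actually easier to pick out. She should keep her protocol and count from the images she already has.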